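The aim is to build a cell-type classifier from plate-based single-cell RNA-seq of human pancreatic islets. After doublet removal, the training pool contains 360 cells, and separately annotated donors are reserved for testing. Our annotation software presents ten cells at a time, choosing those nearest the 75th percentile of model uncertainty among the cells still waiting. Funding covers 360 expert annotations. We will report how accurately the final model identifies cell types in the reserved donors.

The software's default order will be retained. Choosing cells around a moderate uncertainty percentile matters when the budget covers only part of a pool. The most uncertain cells then go unlabeled, and the resulting classifier can be less accurate than one trained on a random subset. Our budget equals our pool, so every presentation order ends with the same training cells.

The expert will work through all 36 batches, assigning types from marker expression and recording a reason for any cell rejected as an artifact. Before fitting, we will verify that each of the 360 cells has either a label or a documented exclusion. Interim models will serve only to run the queue.

We will then compute 20 principal components from the accepted training cells and fit a fresh random forest. Cells from the reserved donors will be projected onto those components and classified. The primary outcome will be balanced accuracy, calculated as the mean of the per-type recalls. Training counts and recall will also be reported for each type.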